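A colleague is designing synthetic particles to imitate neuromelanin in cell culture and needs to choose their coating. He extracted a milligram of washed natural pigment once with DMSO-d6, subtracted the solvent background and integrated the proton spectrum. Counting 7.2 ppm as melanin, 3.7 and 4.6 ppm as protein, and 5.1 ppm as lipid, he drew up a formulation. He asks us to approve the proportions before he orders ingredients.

The order should wait, because this formulation may copy material that simply rinses off. With only about one part in twenty dissolving, small amounts of loosely associated compounds loom large in an initial extract. They arrive with the solid, so background subtraction leaves them in.

He should recover his pellet and take it through another two or three extractions. For each, he should add 0.7 mL fresh DMSO-d6, stir very slowly for 48 hours without sonicating, and centrifuge. All supernatants need matching water-suppressed acquisitions, around 8,000 scans at 400 MHz. His supposed melanin peak should disappear, as should the probable protein peaks, while dolichol remains at 1.6, 2.0 and 5.1 ppm. A DOSY measurement should follow, with anything outpacing the 5.1 ppm signal treated as doubtful.

The persistent, slow components can guide his choice of coating lipids, although they describe the soluble fraction and are not proven to be covalently bound. The melanin proportion needs an independent assay, since that part has too few protons to register usefully in these spectra.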